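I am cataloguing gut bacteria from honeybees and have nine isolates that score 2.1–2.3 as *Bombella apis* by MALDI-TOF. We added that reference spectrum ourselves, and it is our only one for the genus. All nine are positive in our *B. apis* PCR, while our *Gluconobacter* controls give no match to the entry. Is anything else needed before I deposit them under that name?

Label them "*Bombella* sp." for now. A sister species can share enough protein peaks to exceed 2.0, and your library offers it no better match. It may share the primer sites too. Your controls show only that distant organisms fail.

1. Compare nearly complete 16S sequences with type strains. Avoid a 97% or 98% cutoff, which can merge species.
2. Align and concatenate housekeeping genes such as *groEL*, *recA* and *gyrB*. Build a bootstrapped maximum-likelihood tree with type strains and confirmed isolates. Name only those isolates inside the *B. apis* cluster, because an adjacent branch may be another species.
3. For uncertain placements, calculate average nucleotide identity against the type genome in both directions. The species boundary is 95–96%. Keep "sp." if no type strain matches.
4. Add confirmed spectra to your library.

Laboratories have had mixed results, and the frequency of such false matches is unknown. Check yours by running the nearest relative and seeing whether it separates by score and in a spectral dendrogram.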